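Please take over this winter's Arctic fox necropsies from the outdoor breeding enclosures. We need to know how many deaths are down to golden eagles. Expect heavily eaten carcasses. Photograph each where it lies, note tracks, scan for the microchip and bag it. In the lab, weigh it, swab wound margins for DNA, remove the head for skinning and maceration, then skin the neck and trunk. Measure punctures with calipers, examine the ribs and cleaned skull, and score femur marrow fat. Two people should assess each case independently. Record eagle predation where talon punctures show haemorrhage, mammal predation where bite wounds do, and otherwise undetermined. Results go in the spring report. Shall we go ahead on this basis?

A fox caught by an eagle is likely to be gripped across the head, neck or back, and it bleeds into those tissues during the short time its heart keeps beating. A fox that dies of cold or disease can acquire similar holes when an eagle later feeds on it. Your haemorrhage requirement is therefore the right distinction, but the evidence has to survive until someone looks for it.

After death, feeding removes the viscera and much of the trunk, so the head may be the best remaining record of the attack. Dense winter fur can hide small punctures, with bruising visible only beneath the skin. Your skinning should reveal such bruising where the skin survives. On a small carcass, however, feeding may remove every wound that bled. Picked bones and DNA on the margins would then show only who fed, and a real kill would be recorded as undetermined. Since you expect heavily eaten foxes, that could noticeably lower the count.

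Does anything other than a wound record the attack? The protocol assumes not, and general principles do not settle it. What has been found experimentally in Arctic foxes is that eagle kills sometimes hold feathers inside the mouth, apparently because the fox bites its attacker. They can persist when the talon wounds have been eaten, and your sequence sends the head for maceration without anyone looking. The sign rests on few cases, so it supports only a probable verdict, and its absence rules nothing out. Species also matters, because foxes eat birds and scavenging corvids shed feathers.

I would proceed with two additions. First, before the head is processed, note whether the jaws are closed and inspect the teeth, cheeks, tongue and throat, photographing any feathers in place and storing them dry for identification. Second, report a separate category of probable eagle predation where eagle feathers lie in the mouth and nothing points to another killer.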